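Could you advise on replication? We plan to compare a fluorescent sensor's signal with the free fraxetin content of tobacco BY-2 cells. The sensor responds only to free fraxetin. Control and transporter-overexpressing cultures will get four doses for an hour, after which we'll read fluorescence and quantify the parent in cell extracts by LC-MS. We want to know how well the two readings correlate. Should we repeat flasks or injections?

Measuring only the parent in metabolising cells made me pause, because converted material escapes such an assay. That misleads when the reading stands in for a total. BY-2 cells store fraxetin as glycosides, and an exporter can lower that store while raising the free compound, thereby looking like an importer.

This may well happen in your cultures, but you aren't inferring a total or a direction. Your sensor and your LC-MS method target the same form, so any shift in free fraxetin simply supplies another point for the comparison.

Keep the parent assay and repeat flasks, which usually vary more than injections. Start with three independent cultures per line and dose, inject each once in random order, and plot each flask's fluorescence against its own fraxetin content.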